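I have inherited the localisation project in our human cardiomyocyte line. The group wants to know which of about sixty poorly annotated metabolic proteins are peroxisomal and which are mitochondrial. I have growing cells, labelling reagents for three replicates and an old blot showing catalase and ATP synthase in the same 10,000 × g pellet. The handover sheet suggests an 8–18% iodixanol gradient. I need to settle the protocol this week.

My instinct is to chase cleaner fractions, but all I need is two reproducibly different profiles. One shared pellet says little about that.

What would each option sort by? The gradient uses density, and these organelles may lie close in that range. Pelleting also depends on diameter squared, probably the reason it can pull their profiles well apart. I will start there.

I will lyse gently in detergent-free isotonic sucrose, clear at 200 × g, and collect nine pellets at forces climbing to about 120,000 × g. The supernatant makes ten fractions. Each replicate gets one multiplex, and each profile gets normalised to a total of one before comparison with markers.

My real worries become peroxisome versus endoplasmic reticulum (ER), ER versus plasma membrane, and lysosome versus mitochondrion. Endosomes can also pass for peroxisomes. I need markers for all of them, and will merge whatever stays unresolved.

This ranking is thinly tested and labs disagree. Mouse liver peroxisomes separate nicely on denser iodixanol after pelleting. My first job is therefore a pilot blot across all ten fractions.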